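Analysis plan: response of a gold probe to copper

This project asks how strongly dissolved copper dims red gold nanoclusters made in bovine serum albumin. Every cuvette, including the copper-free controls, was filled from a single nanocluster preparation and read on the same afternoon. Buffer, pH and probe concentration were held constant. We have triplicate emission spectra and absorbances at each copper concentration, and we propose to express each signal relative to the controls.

Albumin grade can confound a brightness comparison when the samples come from different powders. Lower purity reduces quantum yield most, and removal of bound fatty acids reduces it a little. Such comparisons call for matched grades, preferably at least 98% pure and not defatted. Here one preparation supplied every cuvette, so purity and lipid content are identical throughout. The ordinary quenching analysis applies without a fatty acid control.

We will subtract the buffer spectrum and integrate the cluster band centered near 650 nm, leaving out the protein's own fluorescence. We will inspect the absorbances to confirm that added copper does not appreciably screen the excitation or emitted light.

Next we will calculate F0/F, where F0 is the mean control signal and F is the signal with copper. Over the linear range, we will fit F0/F = 1 + K[Cu] and examine the residuals for curvature. We will report K with its confidence interval and attribute the dimming to copper, noting that the calibration belongs to this preparation at this age.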